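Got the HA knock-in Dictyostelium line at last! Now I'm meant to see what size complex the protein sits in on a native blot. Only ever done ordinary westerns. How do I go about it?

Use blue native PAGE, then blot for HA. A precast 3 to 12% Bis-Tris native gel is easiest.

- Lyse about 10 million washed cells on ice in 200 µl native sample buffer with 1% digitonin and plenty of protease inhibitors. Don't add SDS or boil.
- Spin at 20,000 g for 20 minutes, then add Coomassie G-250 to 0.25%.
- Load 10 to 30 µg alongside native markers and untagged parental lysate, since anti-HA alone can give a complex-sized band. Run at 150 V, swapping dark blue cathode buffer for light a third of the way down.
- Transfer to PVDF, fix in 8% acetic acid, destain with methanol, mark the ladder and probe as usual.

Sizes are approximate because bound detergent adds mass. If it smears, try 1% DDM. If it's blank, soak the next gel in 0.1% SDS before transfer to expose the tag. If it runs as a monomer, detergent may have stripped it from its complex. Sensitivity varies, so check a series of lower concentrations.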